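Finding receptor chains that let T cells attack a tumour is the purpose of the proliferation screen I read about today. It loses some good chains, since cells can kill without detectably expanding. Tumours may simply offer too little of the second signal needed for growth.

My other reading concerned E. coli kept contained by their need for a wall component. Escape mutants get undercounted on standard agar, probably because they must also hold together long enough to build a colony. In both cases, being a true positive isn't sufficient for showing up.

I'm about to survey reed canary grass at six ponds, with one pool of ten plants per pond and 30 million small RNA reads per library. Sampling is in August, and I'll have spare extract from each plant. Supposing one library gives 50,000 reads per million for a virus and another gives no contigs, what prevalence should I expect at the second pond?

My instinct says near zero, since even a tenth of that signal would be obvious. But this assumes that every positive performs the extra step equally well. My version of expanding or holding together is making viral small RNAs, which depends on host silencing as well as virus abundance. I could be calling a widely infected stand clean.

So I can't predict the number. Most or all ten plants could be RT-PCR positive behind that empty library, possibly because their silencing is weak, and the first pond supplies no detection limit for the second. For now I'd write "not detected by small RNA sequencing; number infected undetermined." I'll run RT-PCR on all six pools with controls, sequence the products, and test the spare extracts from every pool that amplifies. Each pond then gets positives out of ten, with a binomial interval.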